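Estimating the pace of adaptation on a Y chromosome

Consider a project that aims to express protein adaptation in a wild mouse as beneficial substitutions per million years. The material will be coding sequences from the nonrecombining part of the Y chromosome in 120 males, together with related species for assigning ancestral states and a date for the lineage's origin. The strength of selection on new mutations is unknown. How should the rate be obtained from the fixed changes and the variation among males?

The rate is an adaptive count divided by time, so any bias in the count passes straight into it. The count depends on which variants supply the baseline.

In simulated, fully linked 500-codon genes with many weakly harmful mutations and frequent sweeps, the McDonald–Kreitman method overestimates adaptation when restricted to variants at 15–75%. Harmful mutations fix alongside beneficial ones and are counted with them. Including higher-frequency variants reduces this error. If the mouse chromosome behaves similarly, the narrow window will exaggerate its rate. However, when simulated sweeps are infrequent and background selection (the removal of harmful mutations with their linked variation) is strong, both windows tend to underestimate. Diagnosis therefore comes before switching.

1. Count amino-acid substitutions, kA, and synonymous substitutions, kS, along the dated lineage.
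2. Count amino-acid variants, PA, and synonymous variants, PS, at derived frequencies of 15–75%. Repeat for all unfixed variants at or above 15%.
3. For each window, calculate R = PA/(PS + 1) and the adaptive count, kA − kS × R. Bootstrap whole sequences. If the counts agree, the window matters little, although both could be biased, and you can go to step 8.
4. Otherwise, calculate R for low (below 15%), medium (15–75%) and high (above 75%) variants, and for all together.
5. Multiply the number of variants present in exactly i males by i. Average over every i in each class, including zeros, to obtain WA for amino-acid variants and WS for synonymous ones.
6. Bootstrap D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants). These track bias in simulations, but on real chromosomes they only suggest what to try first.
7. If D2 is strongly negative and D3 small or negative, suspect two underestimates and try asymptotic McDonald–Kreitman extrapolation. Otherwise, if D1 is clearly positive, try the wider window. If D1 is near zero, D2 negative and D3 large, suspect competing beneficial mutations and try 15–75%.
8. Divide each count and its interval by the lineage's age in millions of years, and report both rates.

If the signals conflict or the conclusion turns on the window, simulate this chromosome and base the final rate on whichever window best recovers the true count.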